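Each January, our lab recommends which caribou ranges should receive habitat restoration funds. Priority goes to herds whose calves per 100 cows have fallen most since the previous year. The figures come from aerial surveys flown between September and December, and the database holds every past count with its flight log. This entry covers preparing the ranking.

The usual approach ranks raw changes and treats later flights as conservative. However, ratios can rise through autumn despite deaths, possibly because mothers join visible groups late.

1. Regress historical ratios on day and year, with random herd intercepts, to estimate the daily slope b. Separate growth from decline, because slopes can differ.
2. Subtract b × (survey day − reference day), using a mid-season reference, so that years are comparable.
3. Rerank at both confidence limits of b, including sampling error, because the correction is uncertain. Report priorities that change as unresolved.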